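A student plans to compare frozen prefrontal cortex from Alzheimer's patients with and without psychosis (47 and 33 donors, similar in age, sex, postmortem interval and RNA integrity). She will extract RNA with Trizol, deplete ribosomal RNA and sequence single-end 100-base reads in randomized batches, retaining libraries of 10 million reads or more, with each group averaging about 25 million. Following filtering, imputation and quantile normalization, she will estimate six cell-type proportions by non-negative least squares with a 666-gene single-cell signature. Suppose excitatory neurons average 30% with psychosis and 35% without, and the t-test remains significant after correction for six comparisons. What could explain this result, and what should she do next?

The drop from 35% to 30% is about 14% in relative terms, so I want to know whether any artifact could be that large. Could shallow libraries miss excitatory markers? As a rough estimate, a 10-million-read library might give 3 to 5 million exonic reads. If the signature takes 2 to 5% of those, that is 60,000 to 250,000 reads, or about 100 to 400 per gene on average. With perhaps 10,000 or more informing the excitatory estimate, counting noise is around 1%. Weak markers may drop out and be imputed, but they carry little weight in least squares. Both groups also average 25 million reads in randomized batches, so depth is a poor explanation.

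Dissection could matter more. Including roughly 14% additional white matter by RNA contribution would dilute the excitatory signal enough. However, that would have to happen systematically in one group, and nothing here suggests it. It would also reveal itself through higher oligodendrocyte estimates and a parallel fall in inhibitory neurons.

I also have to remember that deconvolution measures shares of RNA. Surviving neurons that are smaller or express their markers less strongly could give this result, as could increased glial RNA. A 14% shift from those changes is plausible in Alzheimer's cortex, so the percentages are not literal cell counts.

My reading is that the psychosis group probably has a real reduction in the excitatory neuron contribution, consistent with greater loss or dysfunction of these cells. She should inspect the other five proportions and model the difference with Braak stage, tau burden and coexisting pathology, to see whether it tracks more severe disease. She should then count excitatory neurons in adjacent tissue, using SLC17A7 in situ hybridization with NeuN and accounting for cortical thickness, to distinguish fewer cells from lower expression. Deeper sequencing is unlikely to change the result.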